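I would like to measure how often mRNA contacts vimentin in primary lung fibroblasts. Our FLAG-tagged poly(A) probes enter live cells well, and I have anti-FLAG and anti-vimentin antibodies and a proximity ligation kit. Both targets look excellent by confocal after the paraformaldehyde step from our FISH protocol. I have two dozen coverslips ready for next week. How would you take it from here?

I would change the fixation first. In FISH you fix before hybridizing, but your probes are already bound, which frees you to accommodate vimentin. Methanol followed by acetone tends to give more ligation signal than 1% paraformaldehyde, with no evident drop in probe signal. Putting the paraformaldehyde in cytoskeletal buffer will not close the gap, and excellent confocal staining cannot rule it out.

Rest the loaded cells in medium for 15 minutes. Give half the coverslips −20 °C methanol for 10 minutes, −20 °C acetone for 2, and three PBS rinses. Process the others your usual way. Within each half, reserve coverslips for untagged probes and for vimentin disruption with 6 mM acrylamide for 4 hours. These should show very few puncta.

Titrate the antibodies from two- to twentyfold below your staining concentrations. Then image about 30 entire cells per condition, divide each cell's puncta by its probe volume, and repeat on another day. Keep the fixative with the best specific ligation signal, provided RNA and filaments survive. Little is known about how the benefit varies between antibodies, so trust your own measurement of its size.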